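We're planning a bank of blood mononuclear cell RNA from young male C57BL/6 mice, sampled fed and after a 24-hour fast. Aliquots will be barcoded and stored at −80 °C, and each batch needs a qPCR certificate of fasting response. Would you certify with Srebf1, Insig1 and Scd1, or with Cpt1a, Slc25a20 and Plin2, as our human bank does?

Ask where each acceptance test was validated. A test carried over from different source material brings assumptions about how good specimens behave. If those don't hold, it rejects good specimens batch after batch.

Your human bank relies on PPARα targets going up. In mouse cells at 24 hours, Cpt1a and Slc25a20 can fail to rise and Plin2 can fall, for reasons still unknown. Copying that certificate could send properly collected RNA to the bin.

Use your first set, which tracks the SREBP-1 pathway, and require all three genes to be lower in the fasted group. Experience differs among labs, so confirm the directions on a trial batch before fixing thresholds. Verify that batch's fast separately, with β-hydroxybutyrate around 1 mM and about 13% weight loss, and certify on group averages, because individual mice with low starting expression may fall only slightly.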